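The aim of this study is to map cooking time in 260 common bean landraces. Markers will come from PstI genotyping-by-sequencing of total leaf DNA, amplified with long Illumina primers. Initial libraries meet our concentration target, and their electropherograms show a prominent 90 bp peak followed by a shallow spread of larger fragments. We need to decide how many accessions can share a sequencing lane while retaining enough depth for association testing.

Rebuild the libraries from organelle-depleted DNA with 72°C annealing before estimating depth. The 90 bp product resembles dimer but most likely arises from mitochondrial template. It inflates concentration readings and competes with marker fragments during PCR, so the present yields are a poor basis for pooling.

Release organelle DNA by mixing ground, frozen young leaves with 100 mM Tris-HCl (pH 8) containing 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol. Centrifuge (200 g, 10 minutes), remove the liquid and purify DNA from the nuclei. Following ligation, heat to 95°C for 2 minutes, cycle about 24 times between 95°C and 72°C for 20 seconds apiece, and extend at 72°C for 5 minutes. Verify suppression on traces, then gel-purify pooled fragments of 200 to 500 bp.

Partial primer annealing remains an inferred explanation. Check the source by running the original protocol on water and on total, mitochondrial, nuclear, chloroplast and lambda DNA. Only total and mitochondrial templates should yield the peak.

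Finally, sequence a rebuilt pilot and divide usable reads per lane by the reads each accession requires.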